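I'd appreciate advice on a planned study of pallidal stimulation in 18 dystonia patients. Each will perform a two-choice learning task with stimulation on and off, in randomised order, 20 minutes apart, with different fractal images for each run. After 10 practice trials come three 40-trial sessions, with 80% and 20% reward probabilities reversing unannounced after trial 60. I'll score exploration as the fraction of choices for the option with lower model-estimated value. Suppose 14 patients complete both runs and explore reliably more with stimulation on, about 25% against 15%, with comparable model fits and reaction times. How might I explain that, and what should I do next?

The internal pallidum is a main output of the basal ganglia, tonically inhibiting thalamic and brainstem targets and helping determine which of several competing actions is released. Striatal value signals bias that competition towards rewarded options. High-frequency stimulation overrides part of the normal output pattern, so it could weaken the hold that learned values have on choice.

Your result would fit that account: stimulation makes patients more willing to choose the option they currently value less. Comparable fits argue against the model simply describing one condition badly, and similar reaction times argue against hurried responding or a general loss of engagement.

Could doing the task twice produce the difference? Patients might tire or anticipate the reversal on their second run, but randomisation places that run in both conditions. Even if your 14 completers split nine to five, only about 30% of any order effect would enter the on-off comparison. Producing your 10-point difference would take a shift of roughly 35 points between runs, which is implausible with exploration rates of 15% to 25%. I would read the result as an effect of stimulation.

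Next, work out which part of the decision changes. Fit a hierarchical learning model that allows learning rate, inverse temperature and choice repetition to vary with stimulation. A lower inverse temperature with an unchanged learning rate would support more random exploration with intact learning. Adding an uncertainty bonus would test whether patients are deliberately sampling the less familiar option. Plot choice against value difference, and compare win-stay and lose-shift rates to see the same behaviour directly.

Then relate each patient's effect to electrode position and stimulation strength. For a follow-up, a task that varies the usefulness of information independently of reward would show whether pallidal stimulation promotes information seeking or simply makes choices more variable.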